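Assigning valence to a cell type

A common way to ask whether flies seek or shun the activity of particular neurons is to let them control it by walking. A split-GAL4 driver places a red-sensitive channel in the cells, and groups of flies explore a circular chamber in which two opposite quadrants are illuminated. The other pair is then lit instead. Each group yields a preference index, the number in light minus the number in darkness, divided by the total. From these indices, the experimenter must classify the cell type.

The stimulus that opens the channel is also one that flies can see. Animals carrying the effector and enhancerless split-GAL4 hemidrivers can consistently favor red quadrants, and a test against zero credits that entire preference to the target cells. Neutral cells then appear attractive, while moderately aversive cells appear inert. Alternating the quadrants removes only positional bias.

The proper reference is the empty split-GAL4 driver, preferably with matching insertion sites, crossed to the same effector stock. An empty conventional GAL4 is unsuitable, because it may lack the attraction. Give both genotypes identical rearing, retinal and illumination, and intersperse their trials.

The effect is the experimental mean index minus the control mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n its number of independent groups. Reliably positive differences indicate relative approach, and reliably negative ones relative avoidance, even when the raw index is zero. Neutrality requires a confidence interval inside a predetermined margin.

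The attraction is sparsely documented and its cause unsettled, so each laboratory should measure its own offset.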